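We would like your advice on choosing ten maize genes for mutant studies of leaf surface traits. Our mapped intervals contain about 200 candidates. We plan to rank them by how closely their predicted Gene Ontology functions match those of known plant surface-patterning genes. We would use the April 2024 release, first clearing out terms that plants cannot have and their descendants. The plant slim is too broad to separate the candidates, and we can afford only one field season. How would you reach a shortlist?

Your ranking depends most on which terms survive the cleanup. In this release, it removes epidermal cell fate specification from curated Arabidopsis root genes, because that term lies below epidermis development, which is barred from green plants. Your reference genes could lose the very function you want to match, and a good candidate could then rank poorly.

1. List all the terms you would clear out, first ignoring "regulates" links and then following them.
2. Cross both lists with manually curated annotations for the whole green plant clade. Look first at matches involving your reference genes.
3. If the matches are few, go back to their publications. Transfer annotations to appropriate plant terms where possible, protect terms that are biologically sound, and discard annotations that lack support. Prune what remains. Apply any transfers consistently to references and candidates.
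4. If many valid annotations are affected, form an allowed set from the clade's curated terms, its plant-only terms and all their ancestors. Examine it for animal ancestors, which it does import, and for relevant plant terms that it misses because they have no annotations. As a first attempt at repair, hide the animal ancestors from the output and enter missing terms manually.
5. Where a prediction falls outside your set, replace it with the most specific allowed ancestor along each upward path. For a maize histone methyltransferase gene, doing this with the upward-built set gives more specific terms than the slim, although some animal terms remain. It isn't settled whether such replacements are right, or more useful than dropping the prediction, so mark them as hypotheses.
6. Rank the candidates, noting any whose position rests on a replacement, and compare those with your mapping evidence.

Order seed for the ten best-supported genes from this reviewed ranking.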